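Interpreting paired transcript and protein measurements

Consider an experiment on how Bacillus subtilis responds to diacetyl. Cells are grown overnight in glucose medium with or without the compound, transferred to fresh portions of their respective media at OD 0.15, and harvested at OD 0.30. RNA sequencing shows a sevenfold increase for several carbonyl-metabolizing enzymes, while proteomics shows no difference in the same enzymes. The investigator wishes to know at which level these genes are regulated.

A protein ratio can stay near one because the control is unexpectedly high. Diagnosing translational repression overlooks this possibility. Bacterial messages last minutes, whereas most proteins are lost chiefly through growth, so a young culture still carries much of its overnight proteome.

That proteome may show the reverse of the expected response. Treated cells can eliminate the additive and stop responding, while untreated cells accumulate metabolic products that induce the very same genes. Precultures in matching media offer no protection against this reversal, and the genes involved need not be recognized stationary-phase genes.

The analysis begins with the inherited fraction, f, which is inoculation density over harvest density, here one half. For a stable protein and a constant transcript ratio r,

expected protein ratio = [fT + (1 − f)r] / [fC + (1 − f)].

T and C are the levels in treated and control inocula, scaled to steadily growing controls. If both equal 1, sevenfold transcription yields fourfold protein. If instead T = 2 and C = 8, it yields no difference at all. The essential step is therefore to measure both inocula individually. Stationary-phase expression profiles from each medium are a poorer alternative, and general stress markers can only corroborate.

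Next, absolute levels are examined. Hidden induction implies abundant enzyme in both cultures, despite weak control transcription. Where isobaric labels have compressed the protein ratios, the two sets of log ratios are standardized independently.

Finally, because this account rests on circumstantial evidence, it is tested by further dilution, preferably from exponentially maintained precultures. The control comes within 10% of its baseline after log2[(C − 1)/0.1] generations, just over six in the example. Convergence of the ratios supports carryover. Persistent disagreement, an unstable protein, or inadequate inoculum differences point toward post-transcriptional regulation. Pending that test, the finding is transcript induction with no detectable protein difference after one doubling, plausibly due to inherited protein.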